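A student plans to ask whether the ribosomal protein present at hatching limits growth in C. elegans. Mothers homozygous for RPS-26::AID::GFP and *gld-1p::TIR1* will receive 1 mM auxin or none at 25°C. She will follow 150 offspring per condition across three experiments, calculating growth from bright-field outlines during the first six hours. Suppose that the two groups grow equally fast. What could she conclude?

A negative result usually raises doubts about sample size, but 150 animals per condition is enough to resolve the growth effect of even a modest depletion.

The weaker point is that the manipulation is inferred from the treatment and never measured where it matters. In any such design, "the change had no consequence" and "the change never happened" give identical data. A large dose cannot distinguish them, because the tool that the dose acts through may be unsuitable.

In this case, the second reading applies. Although *gld-1p* is a germline driver, it leaves hatchling RPS-26 unaltered even at 1 mM. It acts mainly in the distal germline, so later synthesis might restore the protein, but this is unproven, and the failure need not extend to other targets. She could conclude only that this treatment does not affect early growth. To claim that ribosomal protein is not limiting would be to miss a real effect.

She should select the driver before refining the dose. With homozygous *sun-1p::TIR1*, active in the germline and early embryo, 250 µM auxin for 24 hours from L4 lowers hatchling concentration by about 12%. She should verify this by dividing background-subtracted GFP by body area at hatching and normalizing to untreated controls. She should then fit growth over 2.5-6 hours after hatching, when this small deficit slows larvae that will largely recover later in L1.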